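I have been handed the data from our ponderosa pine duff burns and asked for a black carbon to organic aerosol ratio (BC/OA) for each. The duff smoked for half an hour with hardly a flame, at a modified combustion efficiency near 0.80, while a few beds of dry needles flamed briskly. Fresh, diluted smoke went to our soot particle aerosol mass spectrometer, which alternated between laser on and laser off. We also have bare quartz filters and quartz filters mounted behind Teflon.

I first need to decide which ions count as BC. Duff smoke is mostly organic, and the laser probably chars some of it. C₅⁺ and larger clusters can supply about 90% of the cluster signal, so summing everything could put me tenfold too high. Stopping at C₅⁺ won't save me, since that ion contributes the most excess. Laser-off subtraction can't remove ions that the laser makes.

So I will stop at C₄⁺ in every burn. After constraining C₁⁺ from C₃⁺ with our calibrant's ratio, I will use nitrate-equivalent signals in BC = (C₁ + C₂ + C₃ + C₄)/(RIE × CE). The relative ionization efficiency, RIE, must come from those same four ions, and CE is collection efficiency. I will divide by OA from the same laser-on periods, because the lower laser-off OA would inflate the ratio.

Support for this cutoff is thin and concerns the ratio, not absolute mass. I'll check against thermal-optical elemental and organic carbon as EC/(1.8 × OC), subtracting the backup quartz filter's adsorbed vapor from OC.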